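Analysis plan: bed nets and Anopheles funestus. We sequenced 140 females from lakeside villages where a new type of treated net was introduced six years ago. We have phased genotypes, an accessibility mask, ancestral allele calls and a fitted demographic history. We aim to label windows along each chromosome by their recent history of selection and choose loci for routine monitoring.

An allele that is still spreading leaves one common haplotype among diverse others, much like the flank of a finished sweep. This is probably why classifiers trained only on completed sweeps mostly call partial hard sweeps linked, and rarely soft, even when perfectly centered. Six years may not have fixed our targets, so we will proceed as follows.

1. Simulate nine classes under our demography, about 2,000 replicates each: neutral, hard, soft, partial hard, partial soft, and four linked counterparts.
2. Place sweeps in the middle of 11 subwindows, or in a random flanking one for linked classes.
3. Draw partial final frequencies uniformly from 0.20 to 0.99, and soft starting frequencies up to 0.20.
4. Apply our mask and estimated mispolarization rate.
5. Normalize diversity, frequency-spectrum, linkage, iHS and SAFE summaries across subwindows, group related rows, and train a convolutional network.

We expect to recover most partial hard sweeps at little cost to the original classes. Because results differ among labs, we will first compare five-class and nine-class confusion matrices on held-out simulations, keeping every type and position separate.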